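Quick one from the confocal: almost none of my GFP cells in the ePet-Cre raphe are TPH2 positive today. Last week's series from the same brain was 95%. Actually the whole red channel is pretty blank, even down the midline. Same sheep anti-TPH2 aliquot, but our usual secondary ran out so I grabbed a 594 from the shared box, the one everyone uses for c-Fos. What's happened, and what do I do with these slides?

You almost certainly used a secondary against the wrong species. Most c-Fos primaries are raised in rabbit, so that 594 is probably anti-rabbit and won't recognize your sheep anti-TPH2. A blank midline, after 95% colocalization in the same brain, means the stain failed. Read the tube label to confirm.

The slides should be recoverable, because the primary is probably still bound:

- Soak the coverslips off in PBS in the dark, letting them slide away without prying. Remove any nail polish first. Hardset mountant may need overnight.
- Wash three times for 10 minutes in PBS, then block for 30 to 60 minutes in 5% normal donkey serum with 0.3% Triton.
- Apply donkey anti-sheep at about 1:500 for two hours at room temperature, or overnight at 4°C for thick mounted sections, in a humid chamber.
- Wash three times, remount and image alongside last week's series.

I'd choose a 647 conjugate if your confocal supports it, since that keeps any background from the first secondary out of your TPH2 channel. With red this blank, 594 is also fine. If nobody has anti-sheep, donkey anti-goat often recognizes sheep IgG well enough. Check your GFP antibodies first, though: either secondary can bind a goat primary or a goat-raised secondary and create false colocalization. If you used one, stain a spare series with a non-goat GFP primary and donkey secondaries.

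Try one slide first, keeping the others dark at 4°C. Bright midline raphe cell bodies tell you the rescue worked. If they are faint, repeat the primary overnight and then the secondary, or use spare sections.

If the tube really does say anti-sheep, put last week's slide on the confocal with the appropriate settings. If that is blank too, check the laser and detection window. If it is bright, the shared secondary has probably gone bad, and the same rescue with a fresh one should work. Either way, leave today's counts out of your specificity estimate.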